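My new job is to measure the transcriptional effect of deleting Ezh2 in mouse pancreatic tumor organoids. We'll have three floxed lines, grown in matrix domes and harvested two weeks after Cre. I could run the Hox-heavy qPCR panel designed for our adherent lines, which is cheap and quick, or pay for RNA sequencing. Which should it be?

A fixed panel assumes that the responders in one setting will be the responders in the next. But a silencing mark can be lost unevenly, and where it lingers may depend on how the cells live. If our organoids keep it at Hox promoters, the panel would read flat, and I'd report little effect while missing the genes that moved.

That is the pattern in mouse lung adenocarcinoma. Deletion raises Hox genes in monolayers, yet in tumoroids they stay silent, probably through retained H3K27me3, while lineage genes such as Foxp2 rise. For pancreas it's only a suspicion, and the lineage genes may differ.

I'll sequence, then, with adherent cultures alongside, and compare null with wild type separately in each format. I'll verify deletion by EZH2 protein and global H3K27me3, and inspect raw Hox counts before filtering. Those counts should show whether Hox stays silent in our organoids too.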